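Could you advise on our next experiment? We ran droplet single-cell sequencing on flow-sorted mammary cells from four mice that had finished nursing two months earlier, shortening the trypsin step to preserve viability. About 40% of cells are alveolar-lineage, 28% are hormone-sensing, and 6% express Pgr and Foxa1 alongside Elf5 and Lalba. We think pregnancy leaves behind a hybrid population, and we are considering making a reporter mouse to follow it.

Test for undigested luminal pairs before paying for a mouse. Brief trypsin treatment may leave junctions intact, sorting can miss the pairs, and the platform's quoted doublet rate ignores them. Your fractions imply 0.06 / (2 × 0.40 × 0.28), or about 27% doublets under random pairing. That estimate is rough but credible for epithelium.

1. Recluster each animal separately, score cell cycle, and retain proliferating clusters.
2. Build an artificial pair by averaging the two lineages' mean normalized profiles. See whether the hybrid correlates with it at 0.99 or higher, and more closely than with either lineage.
3. Check for UMI and gene counts above both lineages.
4. Check for an absence of hybrid-specific markers.
5. Check for concentrated DoubletFinder calls, using 20% expected doublets, pN = 0.25, and a pK sweep per animal.

If all four checks agree, drop the cluster as putative doublets, merge the samples, and screen again at 10%. These working cutoffs could hide rare real hybrids, so let in situ staining with clear cell boundaries decide whether the reporter is worth making.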